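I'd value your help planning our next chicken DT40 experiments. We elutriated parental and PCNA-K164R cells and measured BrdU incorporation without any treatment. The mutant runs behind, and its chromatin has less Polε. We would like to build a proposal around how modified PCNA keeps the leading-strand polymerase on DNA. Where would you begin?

Begin by testing that premise. In fission yeast, this substitution seems to compromise PCNA directly: Rad18 deletion largely spares bulk replication, and Polε stays bound without Rad18 or the SUMO ligase Pli1. Results differ between groups, so check DT40 directly.

1. Assay RAD18-null and double-mutant cells alongside yours, measuring residual ubiquitylation in denaturing extracts.
2. Build the proposal on defects both single mutants share and the double doesn't aggravate.
3. Examine the knockout for yeast's milder signature of lost ubiquitylation: late regions delayed at equivalent total synthesis, less DNA-bound PCNA and increased single-stranded gaps.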